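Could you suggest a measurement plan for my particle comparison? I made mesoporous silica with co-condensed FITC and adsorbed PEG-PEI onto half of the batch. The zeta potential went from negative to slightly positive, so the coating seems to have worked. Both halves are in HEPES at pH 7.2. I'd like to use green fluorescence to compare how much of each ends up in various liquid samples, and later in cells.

Allow for the coated half being about 5 to 20 times dimmer. Its positive surface may suggest brightening, but zeta potential does not describe the surroundings of embedded dye. Support for that range is limited, so check your batch.

1. Give bare particles the same incubation and washes as coated ones, saving the supernatants to look for lost dye. Read both at equal silica concentration and one gain. Relative brightness is R = (coated − blank)/(bare − blank).
2. Build a separate standard series from each dosing suspension, in your sample medium. A shared curve for intact particles could badly undercount the coated ones.
3. Add NaOH to 1 M in samples, standards and blanks, then rock overnight. The silica dissolves, leaving all the dye in the same alkaline conditions.
4. Measure with 490 nm excitation and 520 nm emission. Concentration equals (signal − blank)/slope.
5. Recalculate R after digestion. Movement towards 1 implicates the dye's environment, whereas a lasting deficit suggests dye loss.

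Inside cells, pH alters brightness again, so even R cannot give you uptake ratios. Use a pH-insensitive label for those.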